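A molecule can be abundant and still look scarce if the part used to detect it is covered. That connects two things I've been reading. In fixed brain, astrocytes making the reporter GFP may barely stain with its antibody. Heating improves their staining, probably by reopening sites that fixation had closed off.

The other is mouse TMC1, whose arrival at the cell surface is underestimated by tagging its outer lysines with biotin. Those lysines are probably tucked against the membrane or paired with opposite charges. Close relatives label well, so success with them is no guarantee.

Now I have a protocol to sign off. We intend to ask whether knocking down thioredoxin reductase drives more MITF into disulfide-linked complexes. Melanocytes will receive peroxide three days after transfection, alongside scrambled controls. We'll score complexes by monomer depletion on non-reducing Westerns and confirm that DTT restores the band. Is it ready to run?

This score also depends on one recognition site in differently modified samples, and the sample with more covered sites will seem emptier. The antibody's site is my equivalent of TMC1's lysines, and oxidation probably does what fixation does to GFP. We'd overstate complexes, perhaps most in the knockdown, and could credit the enzyme with controlling assembly when it affects only visibility. DTT resembles the heating step, except that it also takes complexes apart, so its timing matters.

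I can't sign yet. Even when its band vanishes and comes back on reduction, most MITF can have been at monomer size throughout. I'll add diagonal gels for both groups. We'll apply 100 mM N-ethylmaleimide for five minutes before lysis, separate without reductant, and only then reduce the cut lanes, in 500 mM DTT at 65 °C for 15 minutes. Each strip goes across a second gel for blotting. Our new, approximate score will be MITF released from larger species, divided by that amount plus the monomer on the diagonal.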